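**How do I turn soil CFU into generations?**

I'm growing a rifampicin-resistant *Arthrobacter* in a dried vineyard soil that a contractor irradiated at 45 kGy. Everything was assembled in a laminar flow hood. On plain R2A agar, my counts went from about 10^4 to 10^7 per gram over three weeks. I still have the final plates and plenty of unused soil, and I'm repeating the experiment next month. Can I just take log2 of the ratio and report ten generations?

**Best answer:** Ten net doublings is only an upper bound until you know whose colonies those are. Irradiation can leave survivors such as *Deinococcus*, especially in dry soil. After wetting, they can multiply on nutrients from killed cells, and a hood does nothing about organisms already in the bag. There is little evidence on how often this spoils counts, so test your batch.

For the finished run, tally each colony type and identify representatives by strain-specific PCR. Pink or red colonies hint at *Deinococcus*, but color proves nothing. Also rewet some unused soil, incubate it uninoculated for three weeks and plate it at intervals. The incubation matters most, because a few survivors can easily escape immediate plating. Hold the plates for at least a week.

For the repeat, proceed as follows.

1. If that test grows anything, autoclave the soil in its final bottles within a few days of inoculation, then retest. Start with 20 minutes at 123°C for about 50 g of moist, irradiated soil per 500 mL bottle. Treat all bottles alike, since heat changes soil chemistry.
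2. Keep replicate uninoculated bottles under the same moisture, temperature and handling. Plate them every time, including the last day, and state the detection limit.
3. Add washed cells, measure day-zero recovery and sample until counts level off.
4. Plate on R2A with and without rifampicin, checking that control soil gives nothing on rifampicin.
5. Calculate log2(fN/N0), where N is the total count, f is the fraction confirmed as your strain and N0 is its day-zero count. Express both counts per gram of dry soil.

If the controls stay blank and the colonies are yours, plain R2A is adequate and you need no further sterilization. If survivors did grow, they may also have suppressed your strain, so even the corrected figure describes growth with competitors.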